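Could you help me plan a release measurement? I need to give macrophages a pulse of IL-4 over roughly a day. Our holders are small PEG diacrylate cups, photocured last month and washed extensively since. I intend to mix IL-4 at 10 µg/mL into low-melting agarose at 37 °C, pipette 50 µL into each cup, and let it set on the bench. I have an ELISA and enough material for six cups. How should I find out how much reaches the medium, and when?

Go ahead and mix the IL-4 straight in. Dilute cytokines run into trouble when they are present during radical polymerisation, which can leave almost nothing detectable and is a reason to load such gels afterwards. Your cups have already been cured and washed, and agarose sets simply by cooling, so your IL-4 never meets that chemistry.

Fill five cups with the mixture and one with plain agarose. Keep some cytokine stock to confirm the input, nominally 500 ng per cup. Once they have set, put each cup into 2 mL of serum-containing medium at 37 °C. Remove and replace the entire volume at 0.5, 1, 2, 4, 8, 24 and 48 hours, and assay against standards prepared in the same medium.

Multiply each concentration by the volume removed, sum those masses, and divide by the input to get the fraction delivered. Expect much of it to emerge early, since agarose has wide pores, which suits a short pulse. Adjust the starting concentration if the dose exceeds what your macrophages need.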